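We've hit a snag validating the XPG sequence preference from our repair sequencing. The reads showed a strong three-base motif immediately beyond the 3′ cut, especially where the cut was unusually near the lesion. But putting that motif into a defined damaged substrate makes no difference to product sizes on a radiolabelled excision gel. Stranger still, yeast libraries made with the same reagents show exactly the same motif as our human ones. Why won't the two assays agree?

The motif is most likely a library artefact, and the gel is probably right. Yeast Rad2 could share a preference with XPG, but an identical motif with shared reagents and no biochemical effect points to the preparation. Bases beyond a true cut aren't in the excised fragment, so I suspect they were inside longer fragments whose reads have been shortened.

1. Mispriming during PCR is my best bet. A fragment that missed 3′ adapter ligation can still amplify if the primer anneals to insert bases resembling the adapter's start. Trimming then removes the matching bases, leaving the motif just beyond an apparent cut too close to the lesion. KAPA HiFi can do this even in its hot-start form. Standard Taq may be less prone, but test any replacement. Try reamplifying with another polymerase, a primer set back from the ligation junction, a higher annealing temperature and minimal cycles.

2. Overtrimming can give the same pattern if both datasets share a pipeline. Some trimmers accept a terminal adapter match of three bases or fewer, which clips real sequence, especially on a second pass. Trim the original reads once, requiring about 10 bases of overlap.

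Compare the motif with the start of your 3′ adapter (TGG in standard XR-seq), and plot its frequency by read length, expecting the greatest excess over chance in short reads. Then examine untrimmed reads from affected sites. If genomic sequence continues beyond the supposed cut before the real adapter begins, it's trimming. If the full adapter starts at the motif, the molecule itself is short, which fits mispriming. Longer reads with the same 5′ end that run through the motif support either kind of truncation.

The decisive test is to split one sample between your current adapter and one with a different starting sequence, each with matching primers. An artefactual motif should change or vanish. To measure truncation directly, spike in a synthetic oligo of known length carrying only the 5′ adapter, with the motif near its 3′ end.

If the motif matches the adapter, discard reads immediately followed by it at every length, and see whether the unusually close cuts diminish. Don't extend them, since their true ends are unknown. That filter also removes roughly 1 to 2% of real ends, so apply it to your background sites too. The remaining reads should serve for incision mapping, but base any claim about XPG preference for this motif on libraries remade with a different adapter.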